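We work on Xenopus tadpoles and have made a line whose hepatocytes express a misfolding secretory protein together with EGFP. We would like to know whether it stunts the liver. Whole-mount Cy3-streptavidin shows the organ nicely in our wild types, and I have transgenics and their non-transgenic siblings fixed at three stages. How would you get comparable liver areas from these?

I would aim to outline transgenics by EGFP and siblings by streptavidin, once you have shown that the two match. Streptavidin relies on biotin inside hepatocytes, so stressed cells could become invisible and mimic stunting. In zebrafish overexpressing UHRF1, liver staining disappears between days 5 and 7 while siblings stay bright. That is a single model in another species, so test it in yours.

Stain the genotypes together without peroxide, recovering weak EGFP with anti-GFP. Image both colors in a fixed orientation at every stage, and score green liver lacking Cy3 as a finding in itself.

Next, find a stage when transgenics have both signals. Draw independent outlines in each color, excluding gut and yolk, and take ln(EGFP area / Cy3 area) per tadpole. Exponentiate the mean and its confidence limits. Proceed if the interval departs from one by much less than the stunting you care about and the log ratios are unrelated to size. Otherwise, measure sections.

Report projected areas with their labels, and inspect some late livers anatomically for EGFP-negative tissue. Should every liver stain completely at every stage, streptavidin alone will do.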